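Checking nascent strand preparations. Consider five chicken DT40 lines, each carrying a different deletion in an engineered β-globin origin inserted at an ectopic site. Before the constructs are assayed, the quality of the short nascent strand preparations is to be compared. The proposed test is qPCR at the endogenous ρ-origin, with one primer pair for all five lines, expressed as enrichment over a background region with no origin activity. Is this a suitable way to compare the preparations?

It is suitable, and one pair should be used throughout. Shared primers become a problem when a deletion removes DNA between an origin's last required G4 motif and the amplicon. The measuring position then changes with the construct. For a shortened β-globin origin in DT40 cells, coming a little under 200 bp closer roughly doubles the reading, so such constructs are compared at matched distances.

Here the measurement is made at the endogenous ρ-origin, while all the deletions lie in an insert elsewhere. The ρ-origin and its surroundings are unedited, and its primers report on the same position in all five lines. There is no change of spacing to compensate for.

Calibrate the ρ-origin and background pairs on genomic DNA, then measure both targets in replicate in every preparation. Divide the ρ-origin quantity by the background quantity and compare the resulting enrichments directly. A preparation with markedly poorer enrichment cannot blame it on amplicon position. Apply the laboratory's usual quality criteria and carry the acceptable preparations forward.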